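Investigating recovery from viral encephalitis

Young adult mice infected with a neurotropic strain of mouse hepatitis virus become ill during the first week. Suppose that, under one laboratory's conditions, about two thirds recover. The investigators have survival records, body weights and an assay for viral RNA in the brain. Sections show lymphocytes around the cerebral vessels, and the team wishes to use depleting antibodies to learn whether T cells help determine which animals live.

Removing CD4 and CD8 cells together seems an economical first screen, but it assumes that the largest loss produces the largest effect. T cells also damage tissue and hold one another in check. Animals lacking both subsets can consequently survive about as well as controls, while those lacking just one do much worse.

The decisive step is to begin with four concurrent groups: isotype, anti-CD4, anti-CD8 and both antibodies. Base their size on the single depletions. For 80% power with three corrected comparisons, detecting a drop from two thirds to one fifth takes about 25 mice per group. Detecting a drop to two fifths takes about 75.

Reserve a few animals to confirm depletion in the brain and preservation of the untargeted subset. Keep giving antibody through recovery, weigh daily, and assay brain virus at about three weeks. Early viral loads may look alike even when later clearance fails, although late samples represent only survivors.

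Test each depletion against control by log-rank at 0.05/3, then compare the combined group with each single group, correcting those tests too. From the surviving proportions, calculate the interaction as S(both depleted) − S(CD4 depleted) − S(CD8 depleted) + S(control). Its approximate standard error is the square root of the four S(1−S)/n terms added together.

Pursue a survival change in either direction. A change confined to weight or clearance points to a role in resolving disease. Abandon the question only when confidence intervals for all three depletions exclude effects of interest.

If a single depletion proves worse than the combination, replicate it and measure injury alongside virus. More injury without more virus suggests immune-mediated damage. Measure early IgG and circulating interferon gamma before proposing a mechanism, since CD4 depletion can lower both.

Evidence for reversal rests on one immunodeficient model. Elsewhere, combined depletion may be the most lethal treatment or may only impair clearance. Establish your own model's pattern by comparing survival, weight recovery and late virus across all four groups.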